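How much does a substitution take away? In bacterially made AMPK, replacing an activation-loop cysteine also eliminates a self-added phosphate that steadies the drug pocket, possibly because oxidation of that cysteine drives self-phosphorylation. A working enzyme then seems unresponsive to drugs.

In TDP43, replacing all aromatic residues in the disordered segments stops droplet formation and impairs splicing. Droplets seem necessary, yet two tryptophans support splicing separately, and changing only phenylalanines largely spares it. In both proteins, the edited residues had a second job.

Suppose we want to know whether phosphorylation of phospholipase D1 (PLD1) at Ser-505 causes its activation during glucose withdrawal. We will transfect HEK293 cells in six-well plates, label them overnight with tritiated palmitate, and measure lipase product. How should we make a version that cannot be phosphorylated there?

Any such design replaces a whole side chain to remove one of its properties, putting the others at risk. Ser-505 corresponds to the cysteine or aromatics, and ordinary catalysis to drug response or splicing. If catalysis fails, the missing activation will be wrongly attributed to the missing phosphate.

Use glutamine. Although alanine looks closer to serine, it reportedly abolishes basal activity here, for reasons unknown, while S505Q retains it. The evidence covers only this site, so elsewhere make both. Measure unstimulated mutant (M), wild type (W) and empty vector (V) at matched expression. Choose the substitution with (M − V)/(W − V) near one, and only then withdraw glucose.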